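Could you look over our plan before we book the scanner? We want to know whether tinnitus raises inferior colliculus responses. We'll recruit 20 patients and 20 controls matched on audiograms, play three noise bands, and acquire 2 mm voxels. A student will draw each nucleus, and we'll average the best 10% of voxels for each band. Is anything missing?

Most reviewers would ask about hearing loss, but your audiogram matching addresses that.

I'd look at your reliance on a single route from images to numbers. Anything held constant throughout an analysis can sway the answer without widening its interval. Some attention scores, for instance, are consistent within a sitting yet change by the next week, probably because a passing state colours the whole sitting.

Your constant is the drawing method, so even a small p-value could overstate the case for hyperactivity. An increase found your way can vanish in the same scans with a template outline and fixed voxels. The evidence is thin and the reason unknown, but the outline seems to count most, and can affect patients more.

Keep the student blind, declare your primary analysis, and add an atlas mask. Under each outline, select the top 10% both per band and by one F-test across bands, so that outline and selection change separately. Report all four differences with intervals, and call the increase method-dependent unless its direction and rough size persist.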